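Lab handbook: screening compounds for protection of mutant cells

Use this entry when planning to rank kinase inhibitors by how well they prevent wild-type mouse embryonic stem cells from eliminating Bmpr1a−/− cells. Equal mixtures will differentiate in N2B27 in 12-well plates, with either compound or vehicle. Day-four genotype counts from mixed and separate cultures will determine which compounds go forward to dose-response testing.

Most people first try full wells for robust counts. Crowding, however, weakens elimination, leaving little for a compound to prevent.

1. Start with 40,000 cells per genotype, a density that supports elimination.
2. Test vehicle-only totals of 40,000, 80,000, 160,000 and 320,000, because density results differ between labs.
3. Include identically fed monocultures at each total to account for crowding itself.
4. Divide mutant expansion (final/seeded) in coculture by that in monoculture, since ratios below one indicate elimination.
5. Screen at a density with a low ratio and healthy monocultures, so that rescue is detectable.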